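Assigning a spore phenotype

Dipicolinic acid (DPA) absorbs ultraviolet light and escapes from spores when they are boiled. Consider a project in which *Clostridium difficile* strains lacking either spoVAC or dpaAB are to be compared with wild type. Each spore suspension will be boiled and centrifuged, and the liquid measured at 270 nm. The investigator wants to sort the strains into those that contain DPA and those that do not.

These mutants contain almost no DPA, yet their supernatants can absorb strongly at 270 nm even without heating. A boiled reading against buffer therefore cannot establish that DPA is present. Divide every preparation, including wild type, into equal aliquots. Boil one and keep the other at 37°C for an hour, pellet both, and subtract the unboiled A270 from the boiled A270. Each preparation needs its own control because the background varies. Then measure DPA in the same supernatants by terbium fluorescence, which eliminates the false signal, and sort the strains by that result.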